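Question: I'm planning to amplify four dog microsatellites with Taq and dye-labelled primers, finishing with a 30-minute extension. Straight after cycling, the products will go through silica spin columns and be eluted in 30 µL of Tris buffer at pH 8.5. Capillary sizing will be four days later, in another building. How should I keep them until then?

Best answer: A wait before measurement is worth thinking about, because samples that remain able to react gradually turn into something else. In untreated PCR mixtures, A-tailed fragments can acquire a second untemplated base even in the fridge, probably from leftover Taq. The allele then reads one base too long, which is why people promptly freeze such mixtures or add EDTA or formamide.

That addition requires polymerase, nucleotides and magnesium to stay with the DNA, however. Your columns remove them before the wait begins, leaving nothing to extend the fragments. Cap the tubes, keep them at 4°C in the dark as you would any dye-labelled DNA, and size them as usual.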